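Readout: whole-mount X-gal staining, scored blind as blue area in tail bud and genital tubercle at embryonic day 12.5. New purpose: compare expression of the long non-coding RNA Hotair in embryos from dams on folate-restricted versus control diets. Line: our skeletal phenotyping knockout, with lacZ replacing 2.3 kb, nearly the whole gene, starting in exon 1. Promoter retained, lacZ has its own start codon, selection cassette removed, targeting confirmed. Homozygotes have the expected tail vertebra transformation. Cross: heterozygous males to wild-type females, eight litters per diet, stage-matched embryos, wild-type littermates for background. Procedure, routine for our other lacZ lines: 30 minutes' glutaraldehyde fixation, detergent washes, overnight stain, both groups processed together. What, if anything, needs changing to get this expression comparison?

The quantity required is the dietary difference in Hotair RNA. The quantity measured is the area stained by β-galactosidase from a modified paternal allele, so the comparison depends on one tracking the other under both diets.

The cross handles several risks. Carrier embryos retain an intact copy, the dams are all wild type, and cassette removal eliminates interference from its promoter. Stage matching addresses developmental delay, while littermates and joint processing cover background and batch effects. Penetration can be limiting at day 12.5, though less so in these small, exposed structures. Overnight staining could saturate and conceal a difference, which a shorter stain might remedy if the reporter itself were faithful.

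That fidelity depends on what the allele preserves. The promoter remains, but nearly the whole gene has gone, including any internal regulatory elements and the sequences governing the RNA's processing and decay. Folate restriction can alter methyl-group supply, and any resulting effect on those deleted sequences would be missed. In their place is CpG-rich bacterial DNA, whose own methylation could respond to diet. Hotair could therefore change without a change in staining, or staining could change without a change in Hotair.

Neither outcome is established, but nothing stated excludes them. Correct targeting and the vertebral phenotype support the line as a knockout without showing that lacZ follows the native transcript's response to diet. No adjustment to staining can close that gap, so the endogenous RNA must be measured. The existing cross already supplies suitable material, since about half the embryos carry two intact alleles.

The readout should therefore change to RT-qPCR for Hotair in tail buds and genital tubercles dissected from unfixed, stage-matched wild-type littermates, retaining eight litters per diet with the litter as the unit of analysis. Dissection should follow fixed landmarks, because Hotair expression varies along the body axis, and normalisation should use reference genes confirmed to be stable across the diets.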